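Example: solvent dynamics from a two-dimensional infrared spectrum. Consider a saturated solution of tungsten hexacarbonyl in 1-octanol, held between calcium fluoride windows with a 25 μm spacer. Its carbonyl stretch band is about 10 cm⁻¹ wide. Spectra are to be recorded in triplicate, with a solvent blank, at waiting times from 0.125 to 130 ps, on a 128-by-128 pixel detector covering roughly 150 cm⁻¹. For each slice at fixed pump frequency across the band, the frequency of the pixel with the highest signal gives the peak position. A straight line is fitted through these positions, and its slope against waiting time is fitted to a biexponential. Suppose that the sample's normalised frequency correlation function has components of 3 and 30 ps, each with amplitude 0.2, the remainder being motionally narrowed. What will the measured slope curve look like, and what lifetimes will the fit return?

Ideally, the slope would start near 0.4 and decay smoothly, reaching about 0.15 at 10 ps, 0.07 at 30 ps and 0.03 at 60 ps. The difficulty is whether the brightest pixel can follow the corresponding shifts.

Each pixel spans about 1.2 cm⁻¹. For pump frequencies within 5 cm⁻¹ of the band centre, a slope of 0.4 moves the peak by 2 cm⁻¹ either way, so even the earliest centre line is a staircase of only three to five levels. At a slope of about 0.12, reached near 16 ps, the displacement is just half a pixel either way. Most of the slow decay therefore occurs below the pixel spacing.

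If the band centre lies in the middle of a pixel, every slice then selects that pixel and the slope falls abruptly to zero. If it lies near a boundary, the slices remain split between two pixels, holding the slope at roughly 0.17 long after the true value has fallen. Noise can blur these steps, but a strong carbonyl signal provides little such smoothing, and triplicates share the same grid.

The measured curve will thus show plateaus and jumps, most likely collapsing to zero within a few tens of picoseconds. The fit will not reliably return 3 and 30 ps. The fast lifetime may be of the right order, while the slow one will usually be too short, or much too long if a plateau persists. Fitting the top of each slice with a Gaussian or parabola locates peaks between pixels and should recover both lifetimes from the same data.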